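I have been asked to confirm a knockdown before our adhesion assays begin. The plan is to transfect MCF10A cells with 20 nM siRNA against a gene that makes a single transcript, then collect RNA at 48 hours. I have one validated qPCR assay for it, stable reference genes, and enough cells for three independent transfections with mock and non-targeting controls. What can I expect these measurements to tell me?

In cultured mammary epithelial cells, an siRNA matching just one isoform can push the gene's other isoforms up or down, so a reading of the target alone can misrepresent their ratio. If I were making a claim about one isoform among several, I would measure them all for each siRNA.

This gene has only one transcript, though, so there are no siblings to shift. My assay covers its whole mRNA output and should tell me how far that fell. I will run the single assay as planned, normalize to the reference genes and report knockdown against the non-targeting control.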